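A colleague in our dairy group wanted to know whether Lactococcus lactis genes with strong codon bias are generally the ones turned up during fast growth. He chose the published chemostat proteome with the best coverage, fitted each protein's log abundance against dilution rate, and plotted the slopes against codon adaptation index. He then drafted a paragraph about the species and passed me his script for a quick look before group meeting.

The script is fine, but the paragraph needs more than one source. Good coverage does not free slopes from that experiment's errors or nutrient limitation. Another series could reverse many of them, along with the overall trend.

I recommended collecting all wild-type batch and chemostat series at steady state whose fastest rate is at least double the slowest. After matching genes and converting to copy fractions, he should rerun his regression on each series alone, because merging tables confuses laboratory offsets with growth. A fit needs three or more conditions and detection in at least half. Each gene present in most series then gets Σ(k/SE²)/Σ(1/SE²), where k is a slope and SE its standard error. He should compare signs and trends across sources and confirm that no tiny series controls the average.

How much this helps in Lactococcus is uncertain. He can find out by reconstructing the codon correlation from about 100 random selections of conditions at each of several sizes. Without a plateau, his estimate probably remains too weak.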